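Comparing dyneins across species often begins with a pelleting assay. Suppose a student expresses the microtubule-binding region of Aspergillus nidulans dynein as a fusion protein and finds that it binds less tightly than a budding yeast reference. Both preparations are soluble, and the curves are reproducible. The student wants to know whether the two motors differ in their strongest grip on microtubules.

Construct boundaries can mimic a species difference, since four residues can switch stalk register. In yeast, a 3015–3309 fusion binds weakly. Strong binding comes from grafting Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, or from cross-linking a 3019–3309 fusion through K3077C/A3250C and keeping it oxidized.

Align the sequences, build the same design for both species, and measure their affinities together. The yeast boundaries may not transfer, and the graft's conformation is inferred from affinity, so confirm any difference using whole motor domains without nucleotide.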